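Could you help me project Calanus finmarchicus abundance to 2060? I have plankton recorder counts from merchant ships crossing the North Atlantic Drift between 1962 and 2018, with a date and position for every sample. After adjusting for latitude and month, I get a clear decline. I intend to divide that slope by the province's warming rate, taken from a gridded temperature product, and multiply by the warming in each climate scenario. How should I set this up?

First establish whether your samples experienced that warming. Shifting routes can cancel or reverse it despite latitude and month adjustment. In the Drift, expect flat or falling sampled temperatures, which would invalidate your ratio.

From your grid, extract the sampled cells and months, weighted like your counts, and separately all provincial cells and months. Fit both with temperature = month effect + a × centered latitude + b × year + error. Compare the year slopes and their intervals. If they disagree, postpone the projection and report a decline at sampled locations, without attributing it to regional warming.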